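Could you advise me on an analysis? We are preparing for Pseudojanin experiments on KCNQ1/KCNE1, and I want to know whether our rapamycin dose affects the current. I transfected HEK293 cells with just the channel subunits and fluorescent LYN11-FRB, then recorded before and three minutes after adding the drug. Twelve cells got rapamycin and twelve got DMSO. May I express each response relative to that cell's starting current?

Normalising to starting current is standard, but it misses earlier losses when an expressed phosphatase works before recruitment. Your cells contain only channel and anchor, so that cause is absent. Go ahead.

Divide each cell's three-minute current by its starting current. Compare the rapamycin and DMSO ratios, which accounts for solvent and rundown, and report the difference with a confidence interval.

Once you introduce Pseudojanin, check uninduced current density against dead enzyme plus anchor. It can suppress most of this current beforehand, although that does not happen in every lab.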